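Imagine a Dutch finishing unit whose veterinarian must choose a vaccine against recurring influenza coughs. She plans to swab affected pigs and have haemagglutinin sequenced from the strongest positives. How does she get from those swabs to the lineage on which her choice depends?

Reading a lineage requires an amplicon, which matrix positivity cannot guarantee: at least one universal haemagglutinin set fails on most European pig swabs, strong ones included. Choosing stronger swabs is therefore insufficient. Pooling one pair per swine lineage (pan-HA-SIV), with revised cycling, recovers about two thirds of failures, mainly below Cq 30.

She should therefore sequence with that pool, using 5 pmol per primer in 25 µL one-step SuperScript III/Platinum Taq reactions: 48°C/30 min, 94°C/2 min, 45 × (94°C/30 s, 55°C/30 s, 68°C/40 s), then 68°C/2 min.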